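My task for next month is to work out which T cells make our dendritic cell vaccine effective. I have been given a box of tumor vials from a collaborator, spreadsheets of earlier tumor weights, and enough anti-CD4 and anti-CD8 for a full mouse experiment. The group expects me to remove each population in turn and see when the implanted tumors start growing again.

That reasoning assumes the antibodies leave the tumor alone, and I know nothing about the surface of these cells. They could carry CD4 or CD8 whatever their origin. An antibody might then suppress the tumor while abolishing immunity, and I would dismiss the very cells that protect. Isotype groups and clean depletion plots would look reassuring throughout.

So the cytometer comes first. I'll stain cells from this box with both depleting clones, with Fc block, viability dye, isotypes and splenocytes to prove the staining works. Since culture may mislead me, I'll also examine tumor from untreated mice, excluding host lymphocytes.

Next I'll compare each antibody against isotype without vaccination. Any slowing could mean direct action or, for anti-CD4, loss of regulatory T cells. Persistence in hosts without T cells would favor the former.

A positive stain changes my design. I could delete the target from the tumor, checking that growth and protection survive and the direct effect vanishes. I could transfer negatively selected T cells from vaccinated or control donors to test sufficiency, then omit the subset to test necessity. Deficient hosts are possible too, but they alter priming. Each route needs validation here. Just injecting earlier risks leaving antibody around at implantation.

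With negative stains, I'll cross vaccination or control with depletion or isotype. For CD8, my starting regimen is 100 µg every other day for two weeks, beginning two days before challenge, then weekly, adjusted to measured depletion.

Within each antibody condition, protection will be the controls' mean log tumor weight minus that of vaccinated mice. Isotype protection minus depleted protection gives the contribution, provided depleted controls grow tumors well above detection. That arithmetic cannot reliably undo direct killing, which alters the load immunity must handle. If protection stays level or improves and I haven't excluded direct action, I'll write "undetermined."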